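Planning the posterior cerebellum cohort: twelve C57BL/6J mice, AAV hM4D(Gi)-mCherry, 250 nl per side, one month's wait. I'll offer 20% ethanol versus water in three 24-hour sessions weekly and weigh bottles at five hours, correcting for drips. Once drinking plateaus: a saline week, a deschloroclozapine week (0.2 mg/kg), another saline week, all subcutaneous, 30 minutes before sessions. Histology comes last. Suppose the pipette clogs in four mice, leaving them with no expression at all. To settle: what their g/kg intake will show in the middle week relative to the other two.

With no hM4D(Gi) to activate, those four mice become a drug-only control, so the question is whether anything else about the middle week would move their drinking.

The main candidate is deschloroclozapine acting on native receptors. It is a clozapine relative, and enough activity at serotonin, muscarinic, histamine or dopamine receptors could alter drinking or cause mild sedation. That would require substantial occupancy over a meaningful part of your five-hour window. However, it is far more potent at the designer receptor than at those targets, and it doesn't depend on conversion to clozapine as CNO partly does. Your 0.2 mg/kg is only twice the commonly used mouse dose of 0.1 mg/kg, and brain levels should decline well before you weigh the bottles. An off-target effect large enough to show in cumulative intake is therefore unlikely.

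The other candidate is time, since intake escalates under intermittent access and unfamiliar injections can briefly suppress it. You are starting after the plateau, though, and injecting in all three weeks. Any reaction to the needle should fall mostly in the first saline week, and steady residual drift would put the drug week between the two saline weeks. Neither should produce a dip or peak confined to the middle.

I expect their five-hour g/kg intake in the deschloroclozapine week to be essentially the same as in the two saline weeks, staying at each mouse's plateau with ordinary session-to-session scatter. Compare each animal's drug week with the mean of its saline weeks, and once histology identifies the four, report them separately from the eight expressing mice. Four animals can't exclude a small drug effect, but a flat result in them would support attributing any reversible change in the other eight to hM4D(Gi) activation.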